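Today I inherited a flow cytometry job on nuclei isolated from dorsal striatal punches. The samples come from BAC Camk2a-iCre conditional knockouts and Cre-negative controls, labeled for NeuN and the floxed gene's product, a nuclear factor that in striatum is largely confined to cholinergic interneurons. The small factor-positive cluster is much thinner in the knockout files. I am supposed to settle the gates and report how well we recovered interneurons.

A cluster like this thins when nuclei lose their antigen, even with perfect recovery. This Cre line recombines in some 80% of striatal cholinergic interneurons, so efficient deletion should leave me only a tenth to a fifth of the usual positive events. Widening the gate would just admit negative nuclei. I will keep gates identical, normalize to NeuN-positive events, and request sections co-stained for the factor and choline acetyltransferase. If cholinergic density holds while the factor disappears, I will report deletion. Measuring recovery needs a marker independent of the floxed gene.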